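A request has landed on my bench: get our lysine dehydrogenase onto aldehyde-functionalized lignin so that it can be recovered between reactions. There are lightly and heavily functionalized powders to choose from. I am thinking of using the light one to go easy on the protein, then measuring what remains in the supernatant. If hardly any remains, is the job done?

The carrier is lignin, and that overturns my habit of keeping attachment points few. On it, this enzyme recovers roughly thirty times more activity with dense aldehydes than with sparse ones. Nearly all of it binds either way, so an empty supernatant would reassure me about a poor catalyst.

I will take powder with about 1.5 mmol/g aldehyde and coat it with polyethyleneimine, which adds another two- to threefold. After reducing and washing the carrier, I will bind the enzyme and judge the job by the activity of the washed solid.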